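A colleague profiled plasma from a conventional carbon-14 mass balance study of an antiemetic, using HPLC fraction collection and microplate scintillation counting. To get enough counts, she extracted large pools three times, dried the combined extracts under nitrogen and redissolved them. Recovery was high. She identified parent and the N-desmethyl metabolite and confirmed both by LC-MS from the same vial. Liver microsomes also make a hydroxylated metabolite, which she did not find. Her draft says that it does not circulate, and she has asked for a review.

Hydroxylation and N-demethylation occur together here, and only the demethylated product remains after a long preparation. That pairing suggests a possible N-hydroxymethyl metabolite, which can give up formaldehyde on the bench and be counted as N-desmethyl. A scintillation counter is as blind to this change as an accelerator mass spectrometer, since the label is still recovered. The LC-MS confirmation came from the same vial and inherits the same problem.

For now, the draft can say only "not detected in processed extracts." Going further requires a look at plasma that has escaped the workup.

She should begin by securing untouched frozen aliquots across the profiled period, and in future reserve them before pooling. She should also compile candidates from microsomes, animals and previous human samples, adding likely degradation products and the precursors of any glucuronides.

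The essential experiment is one cold protein precipitation of those aliquots, without drying, followed promptly by high-resolution LC-MS with the concentrated extract in the same run. She should seek every candidate, including mass shifts of +15.995 and −14.016 Da from parent, and establish identity from retention and fragmentation. Comparing metabolite-to-parent ratios will show whether anything disappears with full processing. Blank plasma spiked with microsomal incubate and prepared each way will test whether that loss produces N-desmethyl.

If validated assays exist, she should also divide assay AUC by radioprofile AUC for parent and for N-desmethyl over one shared interval. A markedly lower quotient for the metabolite suggests overcounting. Matching quotients cannot clear the procedure, because conversion might be slight or affect the assay too.

A compound detected only in the fresh aliquots should be reported as circulating but unquantified, with the N-desmethyl peak flagged as a possible combined value. Assigning a concentration needs calibration and stability control, as compounds respond differently in LC-MS. This concern rests on sparse evidence, and if she shows that the metabolite survives storage and workup, she can report it as below the detection limit.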